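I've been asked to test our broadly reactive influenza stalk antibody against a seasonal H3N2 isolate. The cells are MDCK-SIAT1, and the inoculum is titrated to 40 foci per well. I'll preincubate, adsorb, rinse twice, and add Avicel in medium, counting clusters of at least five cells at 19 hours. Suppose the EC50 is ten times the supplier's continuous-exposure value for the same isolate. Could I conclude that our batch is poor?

Too much virus is the obvious way to make an antibody look feeble, but 40 foci per well is a normal input.

What bothers me is that the two numbers would describe different windows of treatment. If an outcome is built in stages, removing the inhibitor after the first lets everything that slipped past develop freely. My rinses do exactly that. Each infected cell could go on to seed a countable cluster, whereas the supplier's antibody is still there to interfere, probably by binding new hemagglutinin on the cell surface. I could end up condemning a sound batch.

So I couldn't conclude it. With multicellular foci, stalk antibody potency may come mostly from the overlay, and omitting it there can by itself cost about tenfold, while omitting preincubation may cost nothing. That picture rests on one antibody, so I need to check ours.

I'll run continuous, overlay-only and washout series in triplicate, taking washout up to 100 times the supplier's EC50. The first two will have the full antibody concentration in 0.5% Avicel. I'll judge the batch only on the continuous curve, after confirming that the supplier defines a focus as I do.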